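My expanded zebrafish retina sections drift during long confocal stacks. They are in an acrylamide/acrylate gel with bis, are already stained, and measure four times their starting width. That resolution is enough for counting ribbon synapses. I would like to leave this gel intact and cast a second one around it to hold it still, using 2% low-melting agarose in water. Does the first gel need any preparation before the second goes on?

Go ahead and mount it directly in the agarose, with no chemical pretreatment.

Preparation between gels matters when fresh acrylamide is polymerized inside an uncleaved bis gel for further expansion. The growing chains can pick up vinyl groups left on the older network, fastening together gels that need to rearrange as they swell. In that setting, you would first use up the groups with ammonium persulfate and TEMED in water alone. Your second gel is agarose, which sets by physical association as it cools. No radical polymerization takes place, so it will not bond to those groups. A persulfate bath would cost time and put your fluorophores at needless risk.

You can use a routine mount.

1. Equilibrate the sample in pure water until its width is stable, and photograph a few recognizable landmarks.
2. Melt the agarose in pure water. Avoid saline buffers, since salt shrinks the charged gel.
3. Let it cool to about 37 °C, making sure that it is still liquid.
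4. Place the sample in a glass-bottomed dish with the tissue side toward the objective. Wick away water underneath so that it lies flat. A poly-L-lysine coating helps it grip the glass.
5. Pipette agarose around the edges, keeping it out from under the sample, where it would use up working distance.
6. Allow it to set, add a little water to prevent drying, and let the covered dish reach the microscope's temperature.
7. Record a short time series of one field. If features still move, inspect the contact with the glass before starting a long stack.
8. Measure the landmarks again and compare them with the unexpanded section to obtain the expansion factor as mounted.

You can then count ribbons as planned. To report their density in the original tissue, divide the imaged volume by the cube of that factor, and divide your count by the corrected volume.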